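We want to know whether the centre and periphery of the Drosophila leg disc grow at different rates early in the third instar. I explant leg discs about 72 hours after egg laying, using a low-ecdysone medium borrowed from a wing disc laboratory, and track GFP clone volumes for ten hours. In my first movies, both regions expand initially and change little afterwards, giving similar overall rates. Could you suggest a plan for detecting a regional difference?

A clone's growth in an explant reflects the medium as well as the tissue's own programme. If the culture slows both regions, a real difference can vanish, and measuring more clones will not restore it.

Your recipe was developed mostly for older wing discs. Young wing discs reportedly do better with adenosine deaminase, which removes extracellular adenosine, an inhibitor of fly cell proliferation. That evidence is qualitative, and applying it to legs is an extrapolation, so begin with a direct check.

1. Prepare your medium with 20 nM 20-hydroxyecdysone on the day. To 50 ml, add 41.5 µl of fresh 10 µg/ml adenosine deaminase, giving 8.3 ng/ml. Prepare a vehicle batch too. Treat this as a starting dose, and write down the enzyme's specific activity.
2. Hold off on further hormones. Insulin can be examined later, and methoprene reportedly does not benefit young wing discs.
3. Induce sparse cytosolic GFP clones 12 hours before dissecting, and assign sibling discs to the two media immediately.
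4. Secure them under a porous membrane. Start with 50 µm spacers, checking that these do not squash leg discs.
5. At 22 °C, acquire stacks at 1 µm spacing every 10 minutes. Leave some discs from each medium unilluminated to expose any light damage.
6. Segment in 3D, average three adjacent frames per hourly volume, and plot ln(V₂/V₁)/(t₂ − t₁) for each region. Score late mitoses as well.

If the enzyme keeps growth going longer, adopt it, since the earlier flattening depended on your medium. If it does not, look into oxygen delivery, compression and insulin signalling. Once growth is sustained, calculate the central minus peripheral rate within each disc, and use discs as your replicates.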